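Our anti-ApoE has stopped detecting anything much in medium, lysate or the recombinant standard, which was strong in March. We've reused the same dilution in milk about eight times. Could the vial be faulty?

It could be, but the reused dilution is much likelier. Eight rounds deplete the antibody, and milk spoils. Losing the recombinant signal too points away from your samples.

Dot fresh standard onto two nitrocellulose strips and probe one with the old mix and one with a fresh dilution from the vial. If only the fresh one works, you're done.

If both are blank, spot a little diluted secondary on membrane and develop it. With HRP, no signal means bad secondary or ECL, or azide in the buffer. If that works, try another ApoE antibody on the standard before requesting a replacement vial. If the dots work but westerns don't, check transfer with Ponceau.

For future reuse, keep primary in 5% BSA/TBST with 0.02% azide at 4°C, and retire it after three or four rounds.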